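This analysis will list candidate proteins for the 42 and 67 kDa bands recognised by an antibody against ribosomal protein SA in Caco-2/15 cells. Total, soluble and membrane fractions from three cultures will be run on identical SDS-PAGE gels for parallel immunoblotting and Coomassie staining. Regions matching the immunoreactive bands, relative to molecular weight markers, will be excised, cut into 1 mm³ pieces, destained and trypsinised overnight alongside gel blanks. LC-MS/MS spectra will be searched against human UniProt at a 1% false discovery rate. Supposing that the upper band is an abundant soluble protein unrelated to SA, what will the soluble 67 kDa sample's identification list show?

Let's start with whether our cut could miss the band. Blots and stained gels can differ in size, but we are aligning each to its own markers on identical gels. The remaining error should be roughly a millimetre, so a slice a few millimetres tall should capture the protein. An abundant protein would probably be detected even from the edge of its band, making a complete miss unlikely.

Next, what else is in that slice? We are cutting a whole soluble fraction, so everything migrating at roughly 60 to 75 kDa comes along. That complicates naming the antibody's target, but it is fine for our aim of listing candidates.

We should therefore see dozens to hundreds of proteins, with the unrelated protein among the well-covered hits in all three cultures. Likely companions include HSP70-family chaperones and other abundant proteins of similar size, plus keratins and trypsin shared with the blanks. SA should be absent or present only as a few weak peptides from smearing or carryover, in contrast to its clear identification at 42 kDa in fractions containing that band. Rank alone won't tell us which candidate binds the antibody, so we would settle that by knockdown or by blotting purified protein.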